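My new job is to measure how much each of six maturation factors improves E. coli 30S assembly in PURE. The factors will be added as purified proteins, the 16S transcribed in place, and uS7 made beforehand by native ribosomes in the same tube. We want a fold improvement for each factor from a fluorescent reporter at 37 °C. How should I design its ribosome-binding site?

Competition from extra templates would be the standard concern, but the factors arrive as proteins and bring none. What bothers me is taking ratios of a signal that has two possible sources. A steady contribution from the wrong source pulls every ratio towards one, especially when the right source is weak. Subunits built from unmodified parts are less active than native ones, so native translation of my reporter could make a useful factor seem trivial.

I'll start from a published orthogonal Shine–Dalgarno (SD) pair, but test it here first, because reports conflict, from no measurable leak to roughly 10% of normal expression. I'll run candidate and normal reporters with native and engineered subunits separately, plus a blank without 16S. Leak is native output from the candidate over native output from the normal reporter. Discrimination is engineered over native output from the candidate.

If it leaks, I can complement both the standard strong SD and the anti-SD, which can bring leak down to a background of about 2%, and then measure again. The new subunits are free to read the uS7 message, which keeps its normal SD. I'll choose on low leak and high discrimination.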